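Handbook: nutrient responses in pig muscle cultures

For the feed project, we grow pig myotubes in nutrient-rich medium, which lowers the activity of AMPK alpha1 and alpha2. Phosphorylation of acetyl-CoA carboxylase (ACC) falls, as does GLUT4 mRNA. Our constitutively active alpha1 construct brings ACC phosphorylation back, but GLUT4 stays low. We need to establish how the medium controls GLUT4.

Keep AMPK on the list of candidates. The construct replaces alpha1 while alpha2 stays suppressed, so anything that depends on alpha2 could stay low. Both isoforms phosphorylate ACC, which is why its recovery cannot settle the matter.

1. Silence alpha1 and alpha2 separately in ordinary medium, confirm that each knockdown spares the other isoform, and measure both readouts. This is the key test, because GLUT4 falling mainly with alpha2 loss would show that they have different jobs.
2. Silence both if neither matters alone, since they may cover for each other.
3. Apply two unrelated AMPK inhibitors in separate wells. Agreement makes an off-target explanation less likely.
4. Silence their shared activator LKB1, then compare the two media. A weakened nutrient response supports this route, provided GLUT4 still has room to fall, although LKB1 also activates other kinases.
5. Express active alpha2 in rich medium, because this tests whether losing its activity explains the drop.

Favor another pathway if verified loss of all AMPK activity leaves GLUT4 unchanged, or if restoring both isoforms fails. Until then, record only that alpha1 was insufficient.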